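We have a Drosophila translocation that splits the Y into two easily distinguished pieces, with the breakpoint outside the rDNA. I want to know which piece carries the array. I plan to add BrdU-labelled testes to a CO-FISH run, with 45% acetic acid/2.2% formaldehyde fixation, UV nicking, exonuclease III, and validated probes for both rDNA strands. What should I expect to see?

Best answer: You have a reactive treatment upstream of detection, which can generate some of the species being detected. Acidity in plant extracts, for instance, makes extra phenylalanine from a precursor. Your fixative can likewise yield extra single-stranded DNA, probably through acid breaks that let exonuclease digest either strand. That is why people scoring sister exchanges should use 13% acid/4% formaldehyde.

To mislead you, though, the question must depend on which strand was exposed, or why. Yours depends only on where the sequence lies. Exposing more DNA can't put rDNA on a piece that has none.

Expect signal at the X array and on whichever Y piece carries rDNA. A given probe may mark one sister or both, and the assignment is the same either way. Keep your fixative, merge the channels and record the piece.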